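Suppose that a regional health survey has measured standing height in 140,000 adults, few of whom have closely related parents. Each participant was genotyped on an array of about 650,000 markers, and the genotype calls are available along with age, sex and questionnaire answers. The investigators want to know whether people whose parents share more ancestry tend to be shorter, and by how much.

The most important choice is the measure of inbreeding. Use F_ROH, the fraction of the genome in runs of homozygosity (ROH) longer than 1.5 Mb.

The frequency-based coefficient F_UNI is easier to obtain, but it tracks common SNPs, whereas inbreeding depression appears to arise mostly from rare recessive alleles. Both copies of a long run descend from one ancestor, so even untyped rare alleles within it are homozygous. Chance homozygosity elsewhere acts as measurement error:

β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI).

Twice the variance therefore means about half the slope. Outbred cohorts suffer most, however large they are.

1. Separate the called autosomal genotypes by ancestry and array. Remove SNPs with minor allele frequency below 5%, and SNPs or people with over 3% missingness. Do not impute or prune for linkage disequilibrium.
2. Run PLINK with `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
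3. Divide each person's total ROH length in kilobases by 3,000,000.
4. Regress height on F_ROH, age, sex and at least ten principal components. Multiply the slope by 0.0625 for offspring of first cousins. The slope's standard error is roughly residual SD/(√N × SD(F_ROH)).
5. Jointly fit the fractions in 1.5–5 Mb runs and longer runs, plus outside homozygosity (approximately the `--het` coefficient minus F_ROH). Expect similar ROH slopes and little effect outside. An effect confined to long runs may be social confounding.
6. Check linearity across F_ROH bins, and try adjusting for religiosity and education, remembering that inbreeding may affect education. With very many siblings, also estimate the slope within families.

Findings differ between laboratories, so test the choice yourself. Obtain F_UNI with `--ibc`, compare its slope with the prediction above, and fit both measures together. F_ROH should carry most of the effect if rare alleles are responsible. Revalidate these settings before using imputed data, sequencing or other species.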